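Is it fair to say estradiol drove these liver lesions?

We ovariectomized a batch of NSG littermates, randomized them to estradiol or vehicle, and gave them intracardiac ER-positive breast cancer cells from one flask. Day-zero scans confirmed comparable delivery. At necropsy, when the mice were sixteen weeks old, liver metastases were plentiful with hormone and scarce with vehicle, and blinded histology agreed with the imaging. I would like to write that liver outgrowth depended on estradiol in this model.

Rejecting your conclusion over host age would discard a sound result. Age becomes a problem when a hormone requirement found in young mice is assumed to hold in animals beyond a year old. Those can develop ER-positive metastases inside and outside the brain without supplementation, even after ovariectomy. Yours were only sixteen weeks old at necropsy, and your claim concerns those same hosts. Compare liver burden between the randomized groups as usual, with each mouse as one observation, and report that efficient outgrowth depended on estradiol in young ovariectomized NSG mice.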